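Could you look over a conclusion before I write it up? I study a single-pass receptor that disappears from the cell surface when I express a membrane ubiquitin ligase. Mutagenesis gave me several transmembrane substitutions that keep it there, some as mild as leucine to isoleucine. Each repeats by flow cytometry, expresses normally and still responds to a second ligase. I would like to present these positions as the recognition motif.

Make one more construct first. A substitution can introduce interference into a helix that only needs to be permissive, and such a mutant could pass all your controls.

Replace the entire hydrophobic segment with the same number of valines. Keep the boundary anchors, juxtamembrane regions and cytoplasmic lysines, and confirm comparable surface expression. If assembly or surface delivery fails, the test is uninformative.

Calculate susceptibility as 1 − (log P − log B)/(log M − log B), using geometric mean staining with ligase (P), without ligase (M) and in receptor-negative cells (B). Run wild type and a resistant tail truncation alongside.

If the replacement stays susceptible, the replaced side chains are dispensable and your mutants probably interfere. Check any native valines with polyleucine. If it resists while still responding to your second ligase, a sequence requirement is supported, and you can add candidate residues back. Either way, scan several residues on each side of the membrane.

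For now, write only that these substitutions are incompatible with downregulation.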